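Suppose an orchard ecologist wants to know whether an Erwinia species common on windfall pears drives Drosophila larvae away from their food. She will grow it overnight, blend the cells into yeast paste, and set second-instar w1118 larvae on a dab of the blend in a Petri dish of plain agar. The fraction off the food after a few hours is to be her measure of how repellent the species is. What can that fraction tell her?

A larva is counted as leaving only if something repels it and it responds by moving. Both events take place on a plate, so the fraction describes the bacterium, the larva and the plate together.

For the related bacterium Ecc15, the plate is decisive. Larvae quickly quit yeast holding live, stationary-phase cells on LB or apple agar, but remain on it on plain agar. Nobody can yet assume that other Erwinia behave alike. Still, staying on plain agar could mean either an inoffensive bacterium or an unsuitable arena, and the design must separate these.

1. To isolate the plate's effect, run the same food on LB and plain agar simultaneously.
2. To detect leaving unrelated to bacteria, put clean yeast on both.
3. To show that escape is detectable, include live Ecc15 on LB.
4. To match doses, resuspend each pellet in PBS at OD600 200 and blend 100 µL with 0.5 g of yeast. Use 100 µL patches.
5. Rest the patches for 30 minutes at room temperature, a workable starting point that might prove dispensable. Add larvae and follow them for 2.5 hours, by which time most should have left Ecc15.

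Why would the agar beneath the food matter? Most likely, stationary-phase cells must restart their metabolism to make aversive cues, and yeast paste alone feeds them too little. That fits with heat-killed Ecc15 provoking no escape, although the plate might instead make the larvae readier to leave.

Provided larvae stay on clean yeast, the decision follows. If they leave the pear species equally on both plates, she can keep plain agar. If they stay on both, the dose is right and the Ecc15 control works, she can conclude that it triggers no rapid escape under these conditions. If they leave only on LB, she should switch to nutrient plates.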